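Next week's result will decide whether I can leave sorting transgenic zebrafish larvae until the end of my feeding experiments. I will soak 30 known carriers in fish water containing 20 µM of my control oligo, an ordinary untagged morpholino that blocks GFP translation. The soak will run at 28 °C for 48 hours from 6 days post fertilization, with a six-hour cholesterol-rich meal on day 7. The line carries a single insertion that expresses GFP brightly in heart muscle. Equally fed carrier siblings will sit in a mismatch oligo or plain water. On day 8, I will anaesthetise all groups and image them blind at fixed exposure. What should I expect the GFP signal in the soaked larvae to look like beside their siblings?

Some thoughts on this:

For the heart to dim, the morpholino has to get from the water into the cytoplasm of heart muscle cells. Can it cross the skin or gills? It is an uncharged but polar molecule of roughly eight kilodaltons, far too large to diffuse readily through membranes or tight junctions. That is why ordinary morpholinos are injected into early embryos. A 20 µM bath provides plenty outside the fish without providing a way in.

What about swallowing? Larvae of this age drink and feed, so some will reach the gut, where specialised cells take up large molecules. Most of that cargo ends in lysosomes, separated from the ribosomes. Could the cholesterol meal carry it further? Dietary lipid is packaged into lipoproteins, but an untagged morpholino has no greasy anchor with which to ride them. Any trace that leaked into blood would be diluted, filtered by the kidney and still have to enter heart cells. I cannot see that supplying a blocking dose.

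Suppose a little did arrive. Would the existing signal disappear? A translation blocker leaves finished protein alone, and GFP has a half-life of about a day or longer. Even an immediate, complete block would leave around a quarter or more after 48 hours. A slight, delayed block would barely alter a bright heart.

Could the meal distort the images instead? Food and bile can fluoresce in the gut, but the beating heart is anatomically distinct and all groups are equally fed. Orientation and heartbeat will add scatter, though with blind imaging at fixed exposure they should not favour any group. A single insertion also limits variation in copy number.

I expect the soaked larvae to have bright green hearts, indistinguishable from those of their mismatch and plain-water siblings, and I am very confident that carriers will remain easy to recognise. Run the test as planned, expecting it to show that you can leave sorting until the end.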